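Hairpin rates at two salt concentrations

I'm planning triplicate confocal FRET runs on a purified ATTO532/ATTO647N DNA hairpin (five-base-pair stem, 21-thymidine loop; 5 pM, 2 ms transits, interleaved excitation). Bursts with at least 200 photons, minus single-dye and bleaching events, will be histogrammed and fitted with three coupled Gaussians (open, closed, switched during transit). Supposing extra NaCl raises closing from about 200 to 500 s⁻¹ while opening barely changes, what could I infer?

I picture one hairpin after dilution into its buffer. It opens and closes on a millisecond timescale, so it adjusts to the new salt long before recording begins. At 5 pM it has almost no chance of forming a lasting dimer. It may stick to a wall while waiting, but that mainly costs me bursts. When it drifts into the focus, it is still sampling its equilibrium. If it enters open, its chance of closing within 2 ms is roughly 33% at 200 s⁻¹ and 63% at 500 s⁻¹, so the transit is well matched to the kinetics.

Could it instead sit in a static intermediate state that I mistake for switching? A thymidine loop offers little alternative structure, and a partly zipped five-base-pair stem should resolve far faster than a transit. Purification and interleaved excitation remove the obvious defective molecules. With opening on a similar timescale, true switchers should make up tens of percent of bursts, so a few percent of static material would bias the rates only modestly. To mimic the whole change, it would have to be abundant, depend on salt and fit the coupled peak weights. I think that unlikely, and I could check in the same data that longer bursts show more intermediate FRET.

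Once illuminated, the molecule might lose its acceptor and appear to open, but those events are filtered out. With at least 200 photons, shot noise in efficiency is roughly 0.035 or less, small beside the expected separation of the states. The threshold does favour longer transits, so I would use the retained bursts' duration in the fit. Any shared timing error would largely cancel between salts.

I would infer that NaCl stabilises the hairpin mainly by accelerating closing about 2.5-fold. The closed-to-open ratio rises by the same factor, corresponding to about 0.9 RT, or 2.3 kJ/mol at room temperature. That fits screening of backbone repulsion helping the ends meet and nucleate the stem, with little change in the barrier to opening.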